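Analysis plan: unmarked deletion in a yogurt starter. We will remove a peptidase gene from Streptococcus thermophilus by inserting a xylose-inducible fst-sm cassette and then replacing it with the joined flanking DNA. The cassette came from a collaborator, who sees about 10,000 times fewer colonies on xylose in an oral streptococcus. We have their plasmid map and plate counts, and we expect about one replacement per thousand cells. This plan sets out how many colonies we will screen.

The natural first move is to borrow the collaborator's figure, discount it tenfold for the new species, and pick a handful of colonies. That could overstate selection a thousandfold. Cassettes that behave alike in one host can diverge in another because of one repressor residue. In S. gordonii, XylR(A7T) selects well, while XylR(A7S) hardly selects at all. That evidence rests on one strain and does not predict our starter, so we will allow for complete failure and proceed as follows.

1. We will sequence the repressor, promoter, ribosome binding site, and toxin gene, since cassettes can pick up mutations during construction.

2. We will check our genome and plasmids for a matching antitoxin.

3. We will insert several variants, including A7T and A7S, at the peptidase locus in parallel. This comparison matters most, because the collaborator's counts cannot rank them for us.

4. Before any replacement, we will plate dilutions of several clones per variant with and without 1% xylose. We will calculate R as CFU/mL without xylose divided by CFU/mL with xylose.

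5. We will aim for R of at least 1,000 with normal uninduced growth, because leaky toxicity favors suppressors. If R is near one, we will change the variant and test a second locus to separate host effects from site effects.

6. From the measured R and replacement frequency f, we will estimate the correct fraction as p = f/(f + 1/R). We will screen ln(0.05)/ln(1 − p) colonies, rounded up, for a 95% chance of a hit. At f = 0.001, this means five colonies if R is 1,000, but about 3,000 if R is one.

7. We will compare the replacement transformation with a no-DNA control, confirm marker loss, and sequence the edit. We will check any phenotype by complementation.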